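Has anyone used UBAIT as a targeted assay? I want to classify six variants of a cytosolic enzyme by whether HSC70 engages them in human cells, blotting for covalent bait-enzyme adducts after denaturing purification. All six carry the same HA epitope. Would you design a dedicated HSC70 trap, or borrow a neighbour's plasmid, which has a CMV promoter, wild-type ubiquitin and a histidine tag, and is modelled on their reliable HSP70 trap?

People will warn you that mutations can alter antibody recognition, but the shared HA epitope takes care of that.

Think instead about what happens between capture and lysis. You are joining two proteins with a connector that doubles as an address for the cell's recycling machinery. With any such connector, the act of detecting a target can lead to its disappearance, and good behaviour on one bait says little about the next.

In your assay the connector is ubiquitin, and it sits on a chaperone that already helps dispose of damaged proteins. Chains extending from lysine 48 would probably deliver the adduct to the proteasome. The errors would be false negatives, so a variant that HSC70 handles constantly could be classed as one it ignores.

Go with a dedicated trap, and give it K48R ubiquitin. In partner mapping by mass spectrometry, the wild-type form can cost HSC70 nearly all its signal while HSP70 carries on unaffected, so your neighbour's success doesn't transfer. How much a targeted blot would suffer is less certain. You could compare the two versions with and without a short proteasome block, which ought to strengthen the wild-type adducts if degradation is responsible, though that test hasn't been validated.

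For the assay itself, pair the K48R bait with a copy lacking ubiquitin's last two glycines, and include ubiquitin alone as another control. Before scoring any variant as negative, make sure that the active bait forms a ladder and captures a known partner such as HOP, and that the truncated copy does neither.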